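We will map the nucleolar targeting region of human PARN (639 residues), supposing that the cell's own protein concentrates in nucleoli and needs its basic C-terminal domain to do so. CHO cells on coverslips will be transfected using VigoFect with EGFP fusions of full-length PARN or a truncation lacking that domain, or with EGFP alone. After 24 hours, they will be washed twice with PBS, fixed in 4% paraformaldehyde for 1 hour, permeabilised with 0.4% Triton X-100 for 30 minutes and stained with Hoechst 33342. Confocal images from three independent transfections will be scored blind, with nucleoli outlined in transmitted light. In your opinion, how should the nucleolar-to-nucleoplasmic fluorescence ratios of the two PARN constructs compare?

Let's sketch what GFP mapping relies on. It works best when a protein carries an exposed targeting segment that tolerates a neighbouring tag and finds plentiful binding partners in the host cell. PARN's flexible, basic tail fits that description well. Such segments are generally retained by nucleolar RNA and acidic proteins, which are abundant and well conserved between hamster and human.

Could the tag or overexpression give us a different location from that of the native protein? To erase our comparison, EGFP would have to mask the tail almost completely, or excess fusion would have to swamp nucleolar binding in most cells. EGFP is slightly acidic, has no nucleolar targeting signal, and is unlikely to cover a long, flexible domain. Very bright cells may show less contrast, but that should narrow the difference without removing it. Our EGFP-only cells show what the tag does by itself, and both PARN constructs carry the same tag.

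We should also ask whether the truncation reaches the nucleus, since basic tails can contribute to import and this fusion is too large to diffuse in efficiently. It may well be more cytoplasmic. However, we are dividing nucleolar by nucleoplasmic signal, so reduced entry largely cancels as long as nuclear fluorescence stays above background. Outlining nucleoli in transmitted light also lets us measure them when they contain little fusion protein.

Given our premise, we should see a clearly higher ratio for full-length PARN, above one and with visibly bright nucleoli. The truncation should sit around or below one, much like EGFP alone. That would support the C-terminal domain being required for nucleolar accumulation, and the planned comparison is a sound way to show it.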